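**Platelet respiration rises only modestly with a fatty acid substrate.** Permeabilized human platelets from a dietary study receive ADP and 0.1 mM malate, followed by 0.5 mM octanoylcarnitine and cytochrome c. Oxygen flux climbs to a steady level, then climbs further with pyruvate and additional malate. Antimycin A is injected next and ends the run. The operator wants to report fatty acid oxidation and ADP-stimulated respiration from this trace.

**Assessment.** Both values can be read in the normal way. Octanoylcarnitine can suppress platelet oxygen flux when it is injected during uncoupled respiration on NADH-linked substrates, making electron transfer capacity look too low. This run contains no uncoupler. The fatty acid substrate went in early, under ADP stimulation, which is the appropriate condition for measuring its oxidation. A further rise with pyruvate is expected, because fatty acid oxidation alone need not saturate the respiratory system.

**Action.**

1. Select a stable interval with ADP and low malate as the baseline, since some respiration occurs before the fatty acid arrives.
2. Subtract this baseline from the steady flux after cytochrome c, and report the difference as fatty acid oxidation. Residual oxygen consumption cancels in the subtraction.
3. Subtract the antimycin-resistant rate from the plateau after pyruvate and additional malate. Report this as ADP-stimulated respiration, naming all substrates present.
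4. Normalize to platelet count and apply your usual cytochrome c criterion for outer membrane integrity.

The modest rise does not call for a repeat run or a different injection order.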